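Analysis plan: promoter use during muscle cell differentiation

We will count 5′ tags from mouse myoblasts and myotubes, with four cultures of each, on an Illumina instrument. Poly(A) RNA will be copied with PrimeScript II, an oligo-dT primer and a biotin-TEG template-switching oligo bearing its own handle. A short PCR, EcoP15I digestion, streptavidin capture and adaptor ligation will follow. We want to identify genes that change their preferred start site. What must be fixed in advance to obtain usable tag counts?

The oligo-dT primer will also carry 5′ biotin-TEG, during both reverse transcription and the first PCR, where its partner primer will be similarly modified. Labeling only the switching oligo would suffice for capture, but practical experience predicts byproducts containing the unmodified oligo-dT primer's sequence, which biotin-TEG suppresses. They form during library preparation, so the choice of sequencer does not remove the need. As poly(A)-end fragments may be captured too, we will amplify from the ligated adaptor and the switching oligo's handle. We will then size-select for our adaptors plus tag, map the reads and compare counts per start site.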